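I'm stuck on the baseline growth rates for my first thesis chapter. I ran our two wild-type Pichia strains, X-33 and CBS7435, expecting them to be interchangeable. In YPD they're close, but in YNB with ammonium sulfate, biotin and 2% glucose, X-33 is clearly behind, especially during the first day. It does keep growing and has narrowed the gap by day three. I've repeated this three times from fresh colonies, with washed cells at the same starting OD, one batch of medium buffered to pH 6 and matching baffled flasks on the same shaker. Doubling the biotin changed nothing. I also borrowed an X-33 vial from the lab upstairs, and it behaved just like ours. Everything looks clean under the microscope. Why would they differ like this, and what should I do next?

X-33 is most likely short of histidine. Although sold as wild type, it derives from the mutagenized histidine auxotroph GS115, and its His4 (C557G) only partly works. It therefore grows slowly without histidine, which YPD supplies.

Run both strains with 0, 40 and 80 mg/L histidine, using exponential precultures in matching media, and sample hourly at low OD, since dense cultures can exhaust the supplement. The dose is sufficient when doubling it no longer raises the rate. CBS7435 should barely respond. If the minimal preculture alone closes the gap, X-33 simply adapts more slowly after transfer. Any gap left with ample histidine suggests effects of its 70 or so other mutations.

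For the chapter, use CBS7435 as your wild-type reference and measure X-33's maximum rate with histidine. Report supplement, lag and exponential rate separately for each strain, and compare engineered strains only with their own parent. You already have a usable result.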